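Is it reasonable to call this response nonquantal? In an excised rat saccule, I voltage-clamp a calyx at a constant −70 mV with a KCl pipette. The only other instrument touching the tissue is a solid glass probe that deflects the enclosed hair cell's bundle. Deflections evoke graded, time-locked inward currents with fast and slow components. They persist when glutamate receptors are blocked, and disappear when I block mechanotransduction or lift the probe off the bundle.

Graded, two-component calyx currents can also come from K+ ejected by a presynaptic pipette that has lost its seal and is receiving depolarizing commands. That is why paired recordings need evidence of an intact hair cell in the same sweeps. You stimulate with a solid probe, though, so there is no presynaptic pipette to supply K+, and the concern does not apply. Your controls support the usual reading of nonquantal transmission. Go ahead and average the repeats, plot current against bundle displacement, and show the blocker and probe-off traces alongside.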